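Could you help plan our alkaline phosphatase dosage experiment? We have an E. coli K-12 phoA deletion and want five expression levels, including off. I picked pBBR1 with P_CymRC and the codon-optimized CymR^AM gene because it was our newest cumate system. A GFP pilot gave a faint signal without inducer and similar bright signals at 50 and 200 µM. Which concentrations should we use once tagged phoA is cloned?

Change the repressor before settling on concentrations. The S110G and A171V substitutions in CymR^AM weaken the off state and bring saturation earlier on pBBR1. Lower doses could give you intermediate levels, but cannot reduce expression at zero cumate.

First, make G110S and V171A together in your existing gene. Preserve the other optimized codons and P_CymRC, because this combination should leak less than even the canonical circuit.

Second, confirm that expectation with GFP in the reverted, evolved and canonical circuits on one backbone, since copy number could affect the order. Use solvent only, then 3, 6, 12, 25, 50, 100 and 200 µM, adding more if needed to reach saturation. Subtract the medium blanks from fluorescence and OD600, and divide the former by the latter. Pick four induced settings across the rising curve.

Third, insert phoA and examine untreated cells by western blot and p-nitrophenyl phosphate assay, alongside the deletion carrying an empty circuit. Product can appear without a visible band. If it compromises your off condition, move to one chromosomal copy and repeat the assay.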